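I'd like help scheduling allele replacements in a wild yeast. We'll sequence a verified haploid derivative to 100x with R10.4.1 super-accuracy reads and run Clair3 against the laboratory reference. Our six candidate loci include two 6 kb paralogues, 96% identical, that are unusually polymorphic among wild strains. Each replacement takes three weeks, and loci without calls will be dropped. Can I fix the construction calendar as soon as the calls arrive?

Heterozygosity is the usual headache with wild yeast, but your haploid removes it.

I would look instead at the decision to drop, on negative evidence, a candidate that has a close double. Signals matched to the nearest standard can be misfiled when the standards are alike and the sample departs from both. Real differences then get drowned out.

In bacteria, this can make Clair3 miss SNPs in long, variant-dense repeats, because reads from one copy contaminate the other's pileup without disturbing depth. For your yeast it is only a suspicion, but the ingredients are there, and you might discard the very gene responsible for your trait.

Schedule the other four loci from their calls, and hold two slots for the paralogues, which remain unresolved even if they have no calls and normal coverage. Check whether their allele fractions are more mixed than those of single-copy genes. A Medaka run is worth adding, though its support is slight and comes from bacteria. To settle it, assemble across each paralogue into unique flanks and compare each sequence with the reference. Release a slot only when that comparison shows a match.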